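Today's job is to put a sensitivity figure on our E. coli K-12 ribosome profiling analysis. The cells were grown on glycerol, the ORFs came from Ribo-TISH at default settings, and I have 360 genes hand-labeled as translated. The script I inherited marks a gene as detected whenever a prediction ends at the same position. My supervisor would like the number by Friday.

Ribo-TISH on a bacterium is what catches my eye. That pairing tends to yield little nested fragments, which share their genes' stops and would sail through this script.

I will require 70% overlap in both directions instead, running `bedtools intersect -u -s -f 0.7 -r -a labeled_cds.bed -b tish.bed | wc -l` and dividing by 360. That cutoff is conventional, so I will report 0.01 and 0.9 beside it. If the loose figure towers over the others, I will browse the genes responsible to see whether we found only their tails.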